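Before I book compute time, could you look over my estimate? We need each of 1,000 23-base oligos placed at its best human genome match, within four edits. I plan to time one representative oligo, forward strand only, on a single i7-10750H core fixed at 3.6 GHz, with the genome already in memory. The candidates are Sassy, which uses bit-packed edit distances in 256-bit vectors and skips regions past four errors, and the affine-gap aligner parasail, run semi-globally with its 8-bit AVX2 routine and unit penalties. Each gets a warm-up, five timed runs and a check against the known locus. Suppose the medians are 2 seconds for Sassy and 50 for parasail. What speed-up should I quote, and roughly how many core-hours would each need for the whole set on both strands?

If this estimate proved wrong despite steady timings and a correct locus, I would first suspect that parasail had been handicapped, since a slow configuration still finds the right answer. But 8-bit AVX2 gives it the most lanes available on that processor and the same vector width as Sassy. With 23 bases, unit penalties and free genome ends, scores fit comfortably in eight bits. Your timing implies roughly 1.4 billion matrix cells per second over 3.1 billion bases, which is credible for such a short query. Parasail does affine-gap bookkeeping and fills the whole matrix, while Sassy abandons hopeless regions, but that is a real advantage for your task.

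The other thing one oligo cannot reveal is how the rest behave. Parasail's work is largely fixed by sequence length, whereas Sassy's depends somewhat on early stopping and the number of hits. Repetitive oligos could cost more to report, but with length and threshold fixed, most of the genome is rejected equally quickly. Even doubling the total would take something like a tenth of your oligos running eleven times slower, which is unlikely unless the set is rich in repeats. The reverse strand is essentially a second scan for either tool.

Quote about a 25-fold speed-up, specifying 23-base queries, at most four edits, one core and an in-memory genome, against parasail's 8-bit AVX2 semi-global routine. The full set needs 2,000 scans, giving 4,000 seconds, or about 1.1 core-hours, for Sassy and 100,000 seconds, or about 28 core-hours, for parasail. Booking roughly 2 and 35 core-hours on comparable cores would leave room for loading and output.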